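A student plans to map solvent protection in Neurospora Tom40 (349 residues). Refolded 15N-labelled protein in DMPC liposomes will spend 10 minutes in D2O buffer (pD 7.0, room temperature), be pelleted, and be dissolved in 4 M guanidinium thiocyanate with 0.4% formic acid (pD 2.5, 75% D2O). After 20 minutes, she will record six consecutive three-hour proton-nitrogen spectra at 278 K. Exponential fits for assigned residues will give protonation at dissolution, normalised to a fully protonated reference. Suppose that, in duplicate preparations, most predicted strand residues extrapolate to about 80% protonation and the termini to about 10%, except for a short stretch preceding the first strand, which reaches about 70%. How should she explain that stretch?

I first want to know what an unprotected amide would do here. At pD 7.0 and room temperature, exchange takes roughly seconds or less, perhaps tens of seconds for the slowest sequences. Ten minutes should erase its signal, as the termini largely confirm. Retaining 70% implies a half-life of about 20 minutes, or protection of very roughly a hundredfold to several thousandfold. Sequence effects alone won't supply that.

Could the stretch keep some structure in the dissolution buffer and so appear falsely protected? That buffer is 75% D2O, so an amide deuterated in the liposomes can only recover towards about 25% protonation. Residual structure would change how quickly it gets there, but couldn't lift it to 70%. Fitting each residue separately also allows for differing rates, and persistent structure is unlikely in 4 M guanidinium thiocyanate anyway.

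I also wonder about extrapolating from three-hour spectra after a 20-minute delay. At pD 2.5 and 278 K, many amides exchange over hours, so the series should capture their decay. A few fast residues may fit poorly, but that is unlikely to turn 10% into 70% across neighbouring residues in both preparations.

So I think the protection arose in the liposome sample. It mainly reports hydrogen bonding and burial, which needn't involve a barrel strand, and Tom40 has a helical segment just ahead of its first strand that associates with the pore interior.

She should explain the stretch as a stably structured element, most likely that N-terminal α-helix, protected almost as well as the barrel at this labelling time, while the remaining termini are flexible and exposed. Exchange alone doesn't establish its helicity or whether it packs against barrel or lipid, so she should support the assignment by mapping the residues onto the Tom40 structure.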